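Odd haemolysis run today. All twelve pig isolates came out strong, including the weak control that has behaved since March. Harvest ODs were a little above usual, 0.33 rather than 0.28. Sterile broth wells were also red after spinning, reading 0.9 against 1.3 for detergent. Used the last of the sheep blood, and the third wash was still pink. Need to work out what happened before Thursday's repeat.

The sheep blood had almost certainly deteriorated. Sterile broth gave about 70% of the detergent reading without any bacteria, and the pink third wash means the cells were lysing before they reached the plate. Slightly higher harvest ODs can't explain either. I'll void the run, since that background is too high to subtract.

Age or poor storage is likeliest, given that it was the end of the bottle. The other candidates are wrongly made wash buffer and rough handling, and both would spoil new blood too.

I'll order fresh blood today and check it before Thursday by washing one portion in today's buffer and another in fresh PBS, spinning at about 500 to 1,000 g for five minutes and resuspending gently. Then I'll incubate the cells with PBS, sterile broth and detergent as usual. If only detergent lyses them, the old blood was responsible. Lysis only after the old buffer implicates that buffer, while lysis only in broth means remaking the broth. If everything is pink, I'll check the centrifuge settings and try another blood lot.

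On Thursday I'll harvest at 0.28, use cells washed that day until the supernatant is clear, and run the controls first. The isolates go on once the blank is below roughly 10% of detergent and the weak control reads weak again.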